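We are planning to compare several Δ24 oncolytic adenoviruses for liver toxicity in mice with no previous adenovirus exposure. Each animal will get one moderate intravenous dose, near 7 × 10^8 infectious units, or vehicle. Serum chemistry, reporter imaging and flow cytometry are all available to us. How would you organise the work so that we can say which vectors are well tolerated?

Raised serum enzymes after such an injection arise in two ways. Incoming capsids can kill Kupffer cells, the resident liver macrophages, and a passing early rise tracks that loss. Later, viral gene expression in the liver can bring injury that is sometimes severe. Any single collection can miss one of these.

1. Set humane endpoints, and record physical particles as well as infectious units, since matched infectious doses may differ in capsid load.
2. Most importantly, collect blood from all groups, including vehicle, at both 12 and 48–72 hours.
3. Look for transient lethargy, prostration and bluish extremities 10–30 minutes after dosing. Continue observation and weighing through 72 hours.
4. Assay ALT and AST for hepatocyte damage, and LDH as a nonspecific indicator of Kupffer cell death. ALT by itself may not distinguish vectors early.
5. Image the reporter separately, and do not treat a severalfold signal difference as a toxicity ranking.
6. Run a one-way ANOVA at each time, followed by Dunnett's test against vehicle or Tukey's test among vectors.
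7. Compare the chemistry with signs and weights. If possible, confirm Kupffer cell loss by flow cytometry in extra animals at 12 hours, because numbers can recover by day three.

Some Δ24 vectors produce only the early rise in BALB/c mice. Support for that pattern is limited, laboratories differ on late injury, and 12 hours is not a proven peak. Test your own vector, dose and strain against vehicle at 6, 12, 24, 48 and 72 hours, then retain an early and a late collection.

Higher doses or toxic transgenes may add late damage, C57BL/6 Kupffer cells take up less virus, and repeat doses can behave differently from the first. Finally, human adenoviruses replicate poorly in mice, so a clean late result does not establish safety in patients.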